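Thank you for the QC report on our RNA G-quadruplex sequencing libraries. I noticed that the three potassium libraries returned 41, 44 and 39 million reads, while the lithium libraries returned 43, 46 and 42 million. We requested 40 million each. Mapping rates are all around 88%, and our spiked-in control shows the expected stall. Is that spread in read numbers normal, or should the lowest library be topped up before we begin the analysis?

That spread is entirely normal, and I wouldn't top anything up. Your lowest library is only 2.5% below target, and differences of 10 to 20% are routine when libraries are pooled. With consistent mapping and the expected spike-in stall, you're ready to start.

For the analysis, I would do the following:

1. Score stalls as a fraction of local coverage, or use a count model that accounts for depth. This handles the slightly higher lithium totals without discarding reads.
2. Apply the same minimum coverage in both conditions, so that poorly covered sites don't appear potassium-specific.
3. Keep the replicates separate, check that they cluster by salt, and favour stalls that appear in all three potassium libraries.
4. Remove duplicates only if you have UMIs, because real stalls produce many reads at the same position.

More sequencing would only be worthwhile if transcripts you particularly care about prove too scarce across all six libraries. In that case, a targeted reverse transcription stop assay is usually the cheaper route.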